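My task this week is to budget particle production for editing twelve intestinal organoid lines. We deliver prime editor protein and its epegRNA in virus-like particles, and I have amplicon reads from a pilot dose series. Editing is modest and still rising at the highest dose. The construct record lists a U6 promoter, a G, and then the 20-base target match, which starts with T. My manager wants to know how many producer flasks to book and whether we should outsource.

The obvious move is to extrapolate the pilot curve and multiply by twelve. But that would price the project around a 21-nucleotide spacer. With a single transient delivery, the added G can depress editing severalfold, probably in part because an already scarce guide loads less well. I might be booking flasks to compensate for one base.

Before quoting, I will rebuild the spacer at 20 nucleotides in two ways, one keeping the T and one changing it to G, and verify that cloning adds nothing in front. I will prepare both alongside the current construct, run replicated titrations with matched particle numbers, and sequence at about three days. Correct, indel-free reads over all aligned reads, compared short of the plateau, will pick the design.

Its curve gives the dose needed for our editing goal. Flasks then equal particles per well times total wells, divided by recovered particles per flask. I will not simply discount the budget by an assumed gain, because the benefit depends on sequence and has been examined at few targets.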